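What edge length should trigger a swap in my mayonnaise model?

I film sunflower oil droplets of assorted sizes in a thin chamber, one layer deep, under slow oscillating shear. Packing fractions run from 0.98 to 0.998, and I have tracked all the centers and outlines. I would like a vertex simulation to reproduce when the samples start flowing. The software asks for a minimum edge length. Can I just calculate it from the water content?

Water content sets the scale, but you need to calibrate the prefactor. The cutoff between junction centers is ℓ = α√((1−φ)/ρ), where φ is packing fraction and ρ is droplets per area. The textbook α ≈ 2.0 assumes that contacts dwindle until the water junctions touch. Yet a contact can snap shut with about one junction width still flat, even under slow shear and without adhesion. Using 2.0 can therefore make your model yield too late.

Begin with one junction width of flat contact, which roughly doubles ℓ. The first step below matters most.

1. Follow many disappearing contacts, recording flat length, junction width and junction center separation. Take the onset of fast collapse as your threshold. Repeat at different frame rates and shear rates.
2. Measure φ at the equatorial plane in every movie. Packing strongly affects yielding and can drift between cycles, particularly in mixtures with large adhesion differences.
3. Triangulate the droplet centers. Assign each triangle a tensor Q along its long axis, with magnitude ln(aspect ratio)/2, and take the area-weighted mean.
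4. Calculate the reversible fraction f = (dQxx/dt)/Vxx, where Vxx is the pure shear rate and the derivative follows the flow. Time-average the top and bottom before dividing.
5. Set q = sign(Vxx)Qxx and fit f = 1 − 0.5 exp[(q−Q*)/λ]. This gives yield elongation Q* and width λ. Integrating dQxx/dt = fVxx should recover your measured shapes.
6. Run quasistatic simulations at several cutoffs, using your size distribution and strain amplitude. Choose α to match Q*(φ), then compare it with step 1.

Polydisperse vertex models become unreliable beyond ℓ√ρ ≈ 0.3. For α a little above 4, you need φ above about 0.995, so use direct imaging for your wetter samples. Skip the yielding analysis if shear outruns droplet relaxation. Finally, the doubling comes from one emulsion system and is model dependent, so trust your own calibration over it.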